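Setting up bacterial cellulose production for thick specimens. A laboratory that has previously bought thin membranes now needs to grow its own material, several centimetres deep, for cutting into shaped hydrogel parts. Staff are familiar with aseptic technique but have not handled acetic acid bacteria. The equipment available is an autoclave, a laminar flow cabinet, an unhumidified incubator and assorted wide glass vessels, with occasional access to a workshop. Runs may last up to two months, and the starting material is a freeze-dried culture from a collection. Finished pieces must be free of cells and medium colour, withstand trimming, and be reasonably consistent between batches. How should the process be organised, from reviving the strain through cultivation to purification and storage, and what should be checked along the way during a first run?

Use static fed-batch culture, since an unfed pellicle usually stalls at around a centimetre. Anchor it in mesh, because even small feeds can submerge a floating mat, producing unbonded sheets.

1. Revive in Hestrin-Schramm (HS) broth and on agar at 28 to 30 °C for 3 to 7 days. Per litre, HS contains 20 g glucose, 5 g peptone, 5 g yeast extract, 2.7 g disodium phosphate and 1.15 g citric acid, at pH 6.
2. Check purity and freeze pellicle-forming isolates in 20% glycerol, borrowing space at minus 80 °C. Avoid shaking and repeated subculture, which favour non-producers.
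3. Have the workshop fix stainless steel mesh level, 2 cm above each vessel's base, then autoclave. Start with 1 mm openings: much finer mesh won't grip, while coarser mesh loses more cellulose at harvest.
4. Fill to the mesh with medium containing 10% three-day starter, so the mat grows into it. Use breathable covers, keep a water tray in the incubator, and prepare spare vessels.
5. Once the mat is firm, trickle about 1 mm of medium on top daily, because cellulose forms there. Allow four to eight weeks.
6. Check thickness and mould weekly, and section a spare for layering. If layers separate, check attachment first, then feed less if medium pools. Feed more often if the surface dries. Increase buffering if pH falls below 3.5.
7. Peel off the mesh and treat with 0.1 to 0.5 M NaOH at 80 °C in repeated two-hour baths, wearing goggles and gloves. Rinse until a cut core is white and neutral, often a week or more, and check for cells microscopically.
8. Autoclave in water, refrigerate without freezing, and cut wet with workshop-made punches.

For consistency, fix the vessel, inoculum age and feeding schedule, and compare solids content between batches.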